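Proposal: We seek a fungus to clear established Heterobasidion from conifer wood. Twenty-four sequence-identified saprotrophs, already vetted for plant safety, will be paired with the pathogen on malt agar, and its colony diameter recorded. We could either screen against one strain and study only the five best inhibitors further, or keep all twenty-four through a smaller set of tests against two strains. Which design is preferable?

Review: The risk of advancing another tree pathogen is already covered by your vetting. I am more troubled by an early cut that rewards slowing when the goal is eradication. Arrest can be reversible, and death can follow ample growth, so the two outcomes need not rank together.

A saprotroph that lets Heterobasidion spread and then destroys it would fail your first design's cut, and no later work on the five could recover it. Whether your collection holds such fungi is unknown until tested.

Take the second design, and make replating one of its tests, because inhibition alone won't identify killers. The two strains matter, as one may survive what kills the other. Use at least three plates per pairing, with pathogen-only, non-antagonist and pathogen-against-itself controls, since a neighbouring mycelium can restrict growth considerably just by being there. From every plate, transfer an equal plug of pathogen to fresh agar, and score regrowth once control plugs have grown well. Record which fungus emerges, as a carried-over antagonist could mimic death. Then choose your five on regrowth and inhibition together, keeping a strong reversible inhibitor for comparison in wood.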